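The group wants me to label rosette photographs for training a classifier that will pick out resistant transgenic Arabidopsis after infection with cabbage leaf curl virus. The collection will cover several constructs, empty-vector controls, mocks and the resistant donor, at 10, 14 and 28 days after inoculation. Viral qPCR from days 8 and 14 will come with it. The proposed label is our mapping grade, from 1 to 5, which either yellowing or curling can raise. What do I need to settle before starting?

The classifier will learn whatever my labels preserve. A resistance transgene can greatly reduce yellowing and viral DNA while leaving curling almost intact. Under the mapping grade, a green plant with established curling and a plant with both symptoms established each get a 3. I would be training the model to treat them alike, and more photographs wouldn't restore the distinction.

I don't know whether our constructs split the symptoms this way, so I'll start with the first infection.

1. I'll give each image two labels, one for yellowing and one for curling. The levels are 1 for none, 2 for very mild, 3 for established in two or more leaves, 4 for wider spread and 5 for severe nearly everywhere.

2. I'll compare the labels for each construct. If they move together throughout, the mapping grade will do. If they diverge, or I must start before I can compare, I'll label everything twice and train two outputs.

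3. I'll keep dates apart, since a slight curling benefit can vanish by day 14 and yellowing protection weakens by day 28. All images of one plant will stay on the same side of the training and test split.

4. I'll compare about ten plants per line with infected empty-vector controls, using a Mann–Whitney test for each symptom. Curled mocks will flag a possible effect of the transgene itself.

5. I'll attach viral load as copies per picogram of total DNA, with fold reduction calculated as control divided by line. Milder symptoms without lower load suggest tolerance.

6. I'll ask for bombardment confirmation of lines protected after Agrobacterium inoculation, and for isoform and protein checks before calling any construct inactive.

The pipeline should shortlist lines with either symptom reduced relative to controls, without requiring resemblance to the donor. I'll mark a construct resistant when independent shortlisted lines also contain less virus.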